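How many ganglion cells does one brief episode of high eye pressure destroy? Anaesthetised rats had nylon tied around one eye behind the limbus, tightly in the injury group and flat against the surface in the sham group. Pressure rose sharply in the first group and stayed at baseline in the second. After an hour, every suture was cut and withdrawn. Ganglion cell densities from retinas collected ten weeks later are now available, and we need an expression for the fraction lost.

Start with what determines each density. Let D be the mean density of an untouched retina at this age. Let s be the fraction of cells surviving anaesthesia and suturing, and let f be the further fraction killed by the tight ligation. The injury group's expected density is then T = D × s × (1 − f).

For shams, write C = D × s × (1 − h), where h is any fraction lost to unintended hypertension. Dividing gives T/C = (1 − f)/(1 − h), so the usual ratio isolates f only when h is zero.

That condition can fail when a flat loop remains on a rat's eye. The loop appears to tighten, and pressure can roughly double within three to five weeks. This is why retained shams need visible slack and weekly tonometry.

Here, although the rats lived for ten more weeks, the thread came out after an hour. No loop remained to tighten, and sham pressure was normal while it was present. We can therefore set h = 0, which gives f = 1 − T/C.

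Insert the two group means, and obtain a confidence interval by resampling rats within each group. The ordinary sham comparison needs no adjustment.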